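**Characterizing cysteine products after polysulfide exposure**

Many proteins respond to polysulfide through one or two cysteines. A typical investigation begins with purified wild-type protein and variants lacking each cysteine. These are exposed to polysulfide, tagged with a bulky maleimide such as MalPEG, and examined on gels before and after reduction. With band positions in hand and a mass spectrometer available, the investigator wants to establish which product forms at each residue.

A PEG shift that DTT reverses is commonly assigned to a persulfide. However, tagging can split sulfur-bridged subunits, making a wholly dimeric single-cysteine protein appear as PEGylated monomer. The shift supports added sulfur, but an untagged portion is needed to establish the earlier form.

1. Assemble the wild type, every single-cysteine variant and a cysteine-free control. Evaluate each independently, because a cysteine deprived of its partner may react with another subunit.
2. Starting with 20 µM protein at pH 8, set up separate reactions with 1 mM DTT, 5 mM CuCl₂ and 0.5 mM polysulfide. Incubate for 15 minutes at 30 °C.
3. Divide each into three portions. **Keep one untagged.** Add 1–5 mM MalPEG to the others, then excess DTT to one of those.
4. Run all three in adjacent lanes by non-reducing SDS-PAGE, without boiling.
5. Calculate crosslinking from the untagged lane as D/(D + M), where D and M are the dimer and monomer intensities.
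6. Obtain intact masses with and without iodoacetamide. Allow 32 Da per sulfur and 57 Da per alkylation, or 89 Da for a trapped persulfide. Examine the dimer range too, since MALDI can give monomer peaks from dimeric samples.

Now compare the lanes. A starting monomer that acquires removable PEG supports a persulfide or longer chain, provided it cannot bridge internally. A starting dimer that turns into tagged monomer suggests a labile sulfur bridge. A dimer that withstands MalPEG but separates in DTT fits a disulfide, which is why the copper control cannot reveal the problem. A two-cysteine monomer that refuses the tag suggests an internal bridge, and extra sulfur mass without alkylation marks that bridge as a polysulfide.

Evidence for cleavage is qualitative and limited to one protein, and the bridge structure and mechanism are inferred. Some sulfur bridges resist tagging. Leftover polysulfide may contribute, but desalting is not a proven remedy, so compare tagged and untagged portions for every protein.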